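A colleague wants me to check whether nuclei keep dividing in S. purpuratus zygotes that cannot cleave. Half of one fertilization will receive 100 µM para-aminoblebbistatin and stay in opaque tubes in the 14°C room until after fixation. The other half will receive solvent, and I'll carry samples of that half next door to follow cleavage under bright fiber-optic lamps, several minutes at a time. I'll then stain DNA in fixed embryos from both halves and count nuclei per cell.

The main thing is to keep the treated embryos shielded for as long as they are alive, and this plan already does that. I checked because embryos arrested with this drug begin constricting under 5–7 minutes of intense white fiber-optic light, and can complete division with no washout. That could turn the binucleate cells I'm looking for into pairs of cells with one nucleus each.

Here, the only live embryos going under the lamps are the solvent-treated ones, which have no block to lose. The treated tubes are in another room, away from both the light and the warmth of the lamps. It therefore makes no difference to me whether drug inactivation or heat turns out to explain the release. There is no live exposure of treated embryos to test, and I can follow the usual procedure.

First I'll vortex the drug rapidly into calcium-free seawater and start treatment at 100 µM, 60 minutes before first cleavage is due. The siblings get the matching solvent treatment, and both stocks stay at 14°C.

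Then I'll take successive samples of the siblings next door and note when they divide. Once they have cleaved and their nuclei have re-formed, I'll fix both stocks at the same time, the treated embryos in their own tubes.

After staining, I'll use whatever illumination shows the nuclei best, since fixed embryos can't contract. For each embryo I'll record the number of cells, the nuclei in each, and any pronounced furrow. Blocked embryos can elongate and flatten at the equator, typically 20–30 minutes after controls divide, and may narrow slightly, so I won't mark those shapes as failures. Two nuclei in an undivided cell will show that nuclear division continued without cleavage.

I'll run the experiment as my colleague laid it out.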